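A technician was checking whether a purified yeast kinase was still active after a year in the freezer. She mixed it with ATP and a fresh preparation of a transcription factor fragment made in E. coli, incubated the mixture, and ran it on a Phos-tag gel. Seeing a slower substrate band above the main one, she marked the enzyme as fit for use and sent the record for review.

Her new substrate preparation is bacterial and was never run alone. Host enzymes can phosphorylate a fragment that has no kinase domain, so a dead enzyme could yield the same picture. She should examine the substrate with and without phosphatase. If it is already shifted, and the kinase needs no priming phosphate, she should dephosphorylate it and purify it away from the phosphatase. She should then measure slow/(slow + fast) at the start and end of a fresh reaction. Only an increase over the starting value shows that the stored kinase works.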